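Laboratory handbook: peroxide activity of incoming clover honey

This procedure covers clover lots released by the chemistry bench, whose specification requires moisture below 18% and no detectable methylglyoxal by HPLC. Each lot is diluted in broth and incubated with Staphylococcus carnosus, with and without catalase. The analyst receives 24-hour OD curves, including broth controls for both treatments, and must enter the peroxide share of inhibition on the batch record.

Catalase rescue can reflect weakened methylglyoxal inhibition as well as peroxide removal, so methylglyoxal-rich honeys need matched methylglyoxal controls with and without enzyme. These lots contain none detectable, so subtract as usual.

1. Time each well to 10% of the untreated maximum blank-corrected OD, because final density hides delays.
2. Subtract the corresponding broth control's time to obtain the delay, D, which allows for catalase's own effect on growth.
3. Record [D(honey) − D(honey + catalase)]/D(honey), the fraction removed with peroxide.
4. If growth is all-or-nothing, compare minimum inhibitory concentrations, because delays cannot be measured.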